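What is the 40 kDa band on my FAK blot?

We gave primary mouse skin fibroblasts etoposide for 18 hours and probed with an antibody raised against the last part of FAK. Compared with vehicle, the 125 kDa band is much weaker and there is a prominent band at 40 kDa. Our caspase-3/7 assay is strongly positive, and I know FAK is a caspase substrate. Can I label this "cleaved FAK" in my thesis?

Not yet. The FAK gene has an internal promoter that makes FAK-related non-kinase (FRNK), which has about that size and carries your epitope. Etoposide can induce it while FAK is lost by another route, so active caspases may simply be coincident.

The most informative experiment is to treat fibroblasts that lack full-length FAK but retain the FRNK transcription unit. Read the allele description carefully, since you need a disruption in an upstream exon. If the band appears with no parent available, it cannot be a fragment of that parent.

Back this up in your own cells. Add QVD-OPh, verify that caspase activity is gone, and see whether the band persists. Then run RT-PCR. With FRNK induction, its unique noncoding first exon rises, a FAK-only region stays level, and a shared region increases. For confirmation, deleting the FRNK-specific noncoding region should remove the band and preserve FAK expression.

Many cell lines do not induce FRNK, and real cleavage does occur, so these checks matter. Until then, write "a 40 kDa C-terminal immunoreactive band, consistent with induced FRNK," and report FAK loss and caspase activation as concurrent observations.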